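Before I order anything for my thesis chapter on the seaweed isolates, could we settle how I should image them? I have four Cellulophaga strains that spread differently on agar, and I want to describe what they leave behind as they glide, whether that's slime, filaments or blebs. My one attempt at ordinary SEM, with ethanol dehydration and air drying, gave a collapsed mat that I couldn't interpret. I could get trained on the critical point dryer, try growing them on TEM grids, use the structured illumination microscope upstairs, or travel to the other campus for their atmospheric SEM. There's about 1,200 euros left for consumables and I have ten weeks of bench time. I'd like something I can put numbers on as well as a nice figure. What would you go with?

I'd grow them on TEM grids and pair that with time-lapse light microscopy. Negative staining resolves fine filaments and blebs, and it's cheap enough to replicate across four strains in ten weeks.

Place glow-discharged Formvar/carbon gold grids under dilute culture in low-nutrient marine medium, since copper corrodes in seawater. Try 30 minutes, two hours and six hours, aiming for well-separated cells. Fix in 2% glutaraldehyde in buffered artificial seawater for 30 minutes, rinse on three water drops to remove salt, and stain with 1% uranyl acetate or your facility's substitute for 30 seconds. Include medium-only grids, and keep the grids wet until staining.

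Film the same cultures on glass by phase contrast, at one frame every two seconds. Do this first, because strains that spread on agar may behave differently elsewhere. Slime shows poorly in negative stain, so try fluorescent ConA or WGA for trails, plus FM 4-64 to check that membrane material appears without fixation.

Use three independent cultures per strain and about 20 systematically chosen fields each. Measure gliding speed, trail width, bleb diameter and blebs per micrometre of trail, treating the culture as your replicate. Allow two weeks for piloting, five for collection and three for repeats. I'd budget roughly 400 euros for grids, 350 for dyes and dishes, and 150 for reagents, keeping the rest in reserve.

Atmospheric SEM is worth the trip if the pilot shows mostly slime or you suspect drying is creating the filaments, because samples stay wet, though the dishes and gold labels are costly. Gold shows cells and filaments but can leave released blebs faint, so add an osmium-based membrane counterstain (modified NCMIR) if you count them there. Critical point drying is best for a figure of the colony edge on agar, but it shrinks slime into misleading strands. Structured illumination is useful if the trails label brightly, although its roughly 100 nm resolution won't size small blebs.

Before ordering, borrow a few grids and try your best and worst spreaders.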